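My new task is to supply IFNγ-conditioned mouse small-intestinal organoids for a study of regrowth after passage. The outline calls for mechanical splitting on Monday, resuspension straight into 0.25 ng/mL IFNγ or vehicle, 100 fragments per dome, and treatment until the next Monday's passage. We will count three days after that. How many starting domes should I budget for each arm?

Before doing any arithmetic, I notice that nothing separates the breakage from the treatment. A procedure can put cells into a state in which they underperform, and supplying more material leaves that state untouched. People transfecting blood vessel cells know this: extra DNA helps only erratically, probably because the cells are mounting a defence against DNA itself.

Extra domes would be my extra DNA. Injured fragments exposed to cytokine would establish poorly, and at equal split ratios that shortfall would carry forward and look like weak regrowth. A whole week of exposure adds a separate problem, as stem cells can decline by five days.

Even 0.25 ng/mL costs organoids when given immediately, yet not after 90 minutes of recovery. I will therefore seed in cytokine-free medium on Monday, count and dose on Tuesday, refresh on Thursday, and remove IFNγ on Saturday. Four days is a working choice, with no guarantee of safety. I will budget equal numbers of domes for both arms, check the yield on Sunday, and passage at equal ratios on Monday.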